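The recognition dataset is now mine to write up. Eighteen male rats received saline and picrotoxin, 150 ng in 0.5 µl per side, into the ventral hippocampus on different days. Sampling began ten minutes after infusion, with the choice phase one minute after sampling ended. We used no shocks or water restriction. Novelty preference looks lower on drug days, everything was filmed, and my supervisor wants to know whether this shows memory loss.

My leading suspects are seizure activity and poor sampling. Despite its "subconvulsive" label, this dose can set most rats shaking even without stressors, and can reduce exploration. Other labs report mixed outcomes, so I must check our footage.

I will log wet dog shakes, twitching, wild running, clonus and postural loss for everyone, and compare sampling times. Dropping convulsing rats leaves milder cases, so I will also see whether the deficit tracks those signs. Unless it survives without signs or reduced sampling, I can claim only confounded novelty preference. Even 100 ng would need piloting.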